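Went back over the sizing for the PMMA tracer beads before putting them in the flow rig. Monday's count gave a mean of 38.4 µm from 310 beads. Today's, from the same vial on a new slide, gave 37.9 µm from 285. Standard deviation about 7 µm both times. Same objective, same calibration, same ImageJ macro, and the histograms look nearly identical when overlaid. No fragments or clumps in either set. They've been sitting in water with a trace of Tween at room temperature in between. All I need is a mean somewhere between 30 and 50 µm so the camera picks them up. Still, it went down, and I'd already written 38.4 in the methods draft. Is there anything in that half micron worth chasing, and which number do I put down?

There is nothing in that half micron to chase. With a standard deviation of 7 µm and about 300 beads per count, each mean has a standard error of about 0.4 µm, and their difference has one of about 0.6 µm. A 0.5 µm gap is ordinary sampling variation, and both means sit comfortably inside your 30 to 50 µm window.

Since the vial and method were the same, pool the counts and put down 38.2 µm. The methods could read, "The PMMA tracer beads had a mean diameter of 38.2 µm (SD approximately 7 µm, n = 595), measured by optical microscopy in ImageJ." Then go ahead and load the rig.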